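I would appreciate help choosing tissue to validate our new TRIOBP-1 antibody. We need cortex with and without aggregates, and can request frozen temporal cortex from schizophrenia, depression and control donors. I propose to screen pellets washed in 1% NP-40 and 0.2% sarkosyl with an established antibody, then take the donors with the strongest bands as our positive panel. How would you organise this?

What stands out is that you are screening an actin-binding protein with washes that leave actin in rodent brain pellets. Your strongest bands could select the wrong donors. In some human cortex, controls give about twice the patient signal in such pellets, yet rarely give a band after stringent washing, when patients often do. That resistant band is the one likely to be aggregate.

Start with a trial on tissue known to contain aggregated DISC1. Blot input and pellet, and continue only when actin is lost and DISC1 is kept. If actin lingers, try washing harder, and if DISC1 goes, try easing off. Should no setting work, select donors by imaging.

On the first day, work at 0–4 °C and include 50 mM HEPES pH 7.5 in every extraction and wash buffer. Make a 10% (w/v) homogenate in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors, and reserve a portion. Bring the rest to 0.5% Triton X-100, spin for 20 minutes at 20,000 × g, and repeat in the same Triton buffer. From here, spin for 45 minutes at 130,000 × g. Give two washes in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton. Leave the material rotating for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I.

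Next day, still in the cold, spin, wash once omitting DNase, and wash twice with 0.5% sarkosyl. Take the pellet up in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS. Probe it beside the homogenate with your established antibody, and have someone call the bands blind.

Treat blank lanes only as presumed negatives, because aggregates can be partly lost. Request at least twice as many patients as you need positives, and build the panel from donors with a stringent band.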